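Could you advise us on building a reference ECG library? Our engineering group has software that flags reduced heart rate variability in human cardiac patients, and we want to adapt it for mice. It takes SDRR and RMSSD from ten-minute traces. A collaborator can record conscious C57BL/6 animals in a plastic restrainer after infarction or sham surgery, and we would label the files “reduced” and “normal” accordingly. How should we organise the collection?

Settle the mouse background first, because those labels may describe nearly identical signals. Healthy C57BL/6 mice already show very low variability when restrained, and infarction subtracts little. Expect C57BL/6 × 129/Sv F1 hybrids to begin at triple or quadruple that level and decline by about 60–80%.

1. Ask your collaborator to record a few of each, such as B6129SF1/J and C57BL/6J, with the exact handling planned. The evidence is narrow and varies across labs, so commit only if the hybrids are severalfold higher there.

2. Repeat the recording ten minutes after intraperitoneal atropine, 0.5 mg/kg, plus propranolol, 1 mg/kg. An autonomic difference should disappear.

3. Use both sexes, three to six months old. Fund two females or 2.5 males per infarcted animal in the finished library, since around half will be lost.

4. Collect on postoperative days 3, 7, 14 and 28, and verify the reduction against shams before labelling anything.

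Draw both classes from hybrids, because a healthy C57BL/6 could resemble an infarcted hybrid on these two features.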